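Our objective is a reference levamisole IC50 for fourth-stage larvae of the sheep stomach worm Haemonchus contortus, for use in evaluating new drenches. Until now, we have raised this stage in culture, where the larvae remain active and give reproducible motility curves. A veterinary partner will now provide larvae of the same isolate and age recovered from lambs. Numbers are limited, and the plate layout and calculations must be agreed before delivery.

The main design decision is to test far above the cultured IC50. Movement in culture does not establish normal development or drug sensitivity. Cultured heartworm larvae are stunted, and their host-reared counterparts can require a hundredfold or more additional moxidectin to stop moving. Frailty is the likely, unproven cause. A similar gap here would leave a series centred on our old value entirely below the curve. The heartworm evidence is limited and may not transfer, so it will guide the range without supplying a conversion factor.

1. We will set the intended maximum at 1,000 times the cultured IC50.
2. Before delivery, we will incubate the upper concentrations in complete medium and inspect them for precipitation. If necessary, the maximum will fall to the highest dose that stays dissolved. All concentrations will be reported as nominal.
3. Lamb-derived larvae will be allocated to 1, 10, 30, 100, 300 and 1,000 times the cultured IC50, within that limit. The lowest dose will reveal unchanged sensitivity, while most larvae go where a shifted curve would lie. Controls will contain the highest solvent level used.
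4. Cultured larvae will be tested simultaneously in the same medium, over a range bracketing their own IC50. We will compare body length and completion of moulting between sources.
5. Both groups will be scored after the same exposure time, using the same definition of immobility.
6. For each source, we will fit percentage immotile = bottom + (top − bottom) × C/(IC50 + C), where C is concentration and bottom and top are the plateaus.
7. We will verify that observations straddle 50%. If they never reach it, the IC50 will be stated as above the highest usable dose. Without an upper plateau, it will be called approximate.
8. We will report both IC50s and their ratio. A higher value in lamb-derived larvae will not itself be interpreted as drench resistance.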